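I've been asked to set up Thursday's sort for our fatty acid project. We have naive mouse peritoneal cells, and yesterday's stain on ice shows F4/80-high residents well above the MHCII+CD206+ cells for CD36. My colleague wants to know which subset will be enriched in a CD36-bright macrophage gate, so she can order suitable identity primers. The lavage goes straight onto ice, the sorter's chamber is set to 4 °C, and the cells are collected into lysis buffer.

Ordinarily I would rank the subsets by their cold CD36 signal, and the flaw is that this order need not carry over to warm, functioning cells. MHCII-high macrophages put more CD36 on their surface within 20 minutes at 37 °C. The small MHCII+CD206+ cells also beat the residents at taking up BODIPY C16, despite their weaker stain. If I were forecasting uptake, I would lean on CPT1A, mitochondrial potential and Cd36/Pparg transcripts, and then measure it.

Does anything in this job give the cells that warm interval? They go from ice to a chilled sorter to lysis, so it does not. The sorter selects on antibody fluorescence under the same conditions as yesterday's stain. That stain is therefore exactly the measurement I need.

I'll tell her to expect enrichment for F4/80-high residents. On Thursday I'll gate live, single macrophages, check background with a fluorescence-minus-one control, and draw the bright gate as usual. The recorded F4/80, MHCII and CD206 signals will confirm its composition, and I'll label the tubes by surface phenotype.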